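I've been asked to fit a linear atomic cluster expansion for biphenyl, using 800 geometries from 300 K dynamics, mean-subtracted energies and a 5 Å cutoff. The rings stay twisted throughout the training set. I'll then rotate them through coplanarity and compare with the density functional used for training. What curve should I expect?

The functional's accuracy is the obvious worry, but it is also my benchmark, so that can wait.

I am, though, imposing a baseline. When one part of a model is fixed wrongly, the adjustable parts compensate, often fitting well. In NMR of fats, one rigid decay shape per crystal form yields crystals that aren't there, probably because their term collects the misfit.

My interaction terms vanish as atoms separate, so subtracting the mean declares loose atoms as stable as biphenyl. The fit needs no binding well, which is probably why such models can turn an unsampled barrier into a drop. I might call flat biphenyl stable.

The reference matters even with every bond intact. I'll compute isolated carbon and hydrogen in their ground spin states with the training settings, fix the one-body terms there, and fit energies and forces without an intercept. I expect slightly worse test errors and a more plausible barrier, which I'll check against the reference scan.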